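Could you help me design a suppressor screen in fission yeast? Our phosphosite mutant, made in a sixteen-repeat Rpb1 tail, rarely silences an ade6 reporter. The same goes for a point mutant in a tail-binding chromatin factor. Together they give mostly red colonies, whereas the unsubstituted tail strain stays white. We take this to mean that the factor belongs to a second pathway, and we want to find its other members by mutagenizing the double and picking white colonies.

First establish that there is a second pathway to find. Sixteen repeats is well below the native number, so your starting strain has three mutations. Shortening can make mutations in a shared pathway synergize strongly, even when the control stays white and the site mutant alone is indifferent to length. Your screen could spend months recovering suppressors of a short tail.

1. Have the substitution synthesized throughout a native-length tail, and integrate it at rpb1.
2. Count red colonies in biological replicates of all eight combinations of length, site and factor. The factor mutant with the short, unsubstituted tail tests whether shortening is sufficient for the enhancement.
3. Within each length, compare the double with a + b − ab for independence and max(a, b) for epistasis. Here a and b are the single-mutant frequencies, and background must be negligible. Report the uncertainty.

If synergy survives at native length, separate contributions become more plausible, and you should screen in that strain. If you find epistasis, drop the second-pathway premise. There is too little precedent to predict which you will get.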